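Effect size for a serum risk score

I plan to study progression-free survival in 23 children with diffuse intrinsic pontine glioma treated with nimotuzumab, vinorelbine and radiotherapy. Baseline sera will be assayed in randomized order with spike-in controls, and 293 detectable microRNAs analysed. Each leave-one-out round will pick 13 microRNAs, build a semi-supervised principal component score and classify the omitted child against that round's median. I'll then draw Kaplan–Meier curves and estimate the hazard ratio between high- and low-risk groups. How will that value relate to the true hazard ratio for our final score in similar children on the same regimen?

Leave-one-out validation classifies each child using a model built from the other 22. Because the microRNA selection, score and median are all recalculated in each round, the omitted child's outcome has no part in that child's classification.

Choosing 13 of 293 microRNAs from so few patients will certainly pick up some chance patterns. However, those patterns will not help predict the omitted child, just as they will not help in future patients. The cost of overfitting is therefore already reflected in your estimate, and it would inflate the result only if selection had used all 23 children beforehand.

Your hazard ratio should be a roughly fair estimate of the final score's true value in similar children, without the systematic optimism of testing on the training data. Training on 22 instead of 23 makes it, if anything, slightly conservative. It will be imprecise, however: with at most 23 events, a 95% interval would span roughly a factor of two to three in either direction, and possibly more because the folds share data.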